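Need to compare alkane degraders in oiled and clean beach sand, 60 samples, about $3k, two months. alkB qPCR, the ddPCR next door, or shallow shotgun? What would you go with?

I'd go with alkB qPCR, normalised to 16S and dry weight. Allow roughly $1,200 for extractions and qPCR, and put most of the rest into 16S amplicon sequencing, which can reveal degraders your primers miss.

Pilot six samples first, spanning oiled and clean sand, and deep sequence their alkB products. Degenerate primers can amplify the wrong things, inflating SYBR counts even when the band and Sanger read look right. If many reads aren't alkB, change primers and retest. Check that the primers cover marine groups such as Alcanivorax. Clean sand yields little DNA, so you may need to extract several grams.

Switch to ddPCR if the pilot shows very low counts or inhibition that dilution won't fix, though it shares the same primer bias. Shallow shotgun would probably swallow the budget and give too few alkB reads. If unfamiliar degraders matter, sequence four to six samples deeply instead of doing the 16S survey.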